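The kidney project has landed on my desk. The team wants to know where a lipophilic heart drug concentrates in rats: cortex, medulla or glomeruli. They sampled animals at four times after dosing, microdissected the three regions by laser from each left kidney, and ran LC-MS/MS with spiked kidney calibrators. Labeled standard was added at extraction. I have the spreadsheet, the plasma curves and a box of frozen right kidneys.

I could just rank the columns, but I might be ranking recovery. Drug can be lost during dissection or stay bound during extraction, and the spiked standards would show neither. If medulla loses a larger share than cortex, their order could flip. Tight replicates would not warn me.

So the right kidneys are what I need most. I will separate cortex and medulla by hand and assay conventional homogenates for every rat and time point. I will also test stability in both matrices under our dissection conditions and keep further handling brief. The evidence for this bias is too slim to predict its size for our drug.

For each tissue, I need f, the microdissected concentration divided by the homogenate concentration. The geometric mean of the per-rat ratios, with a confidence interval, gives me a first estimate. Since I have a time course, I will then fit both sample types jointly with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Homogenates are predicted by C, and laser samples by f × C.

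If the methods agree, I can leave the numbers alone. Otherwise I divide each laser value by its tissue's f, so the medulla-to-cortex ratio gets multiplied by f(cortex) / f(medulla). Both uncertainties belong in the final interval.

I cannot cut out glomeruli by hand from these kidneys. Cortex is their nearest match, so I will borrow its factor, say so, and see whether their rank survives other plausible values.

Finally, I will plot both methods by tissue and time, raw and corrected. Any leftover trend would make me doubt a constant f. My summary will flag scaled values and admit that hand-cut and laser-cut regions are not identical. If the right kidneys are unusable, I can say where drug is present, but the ranking stays open.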